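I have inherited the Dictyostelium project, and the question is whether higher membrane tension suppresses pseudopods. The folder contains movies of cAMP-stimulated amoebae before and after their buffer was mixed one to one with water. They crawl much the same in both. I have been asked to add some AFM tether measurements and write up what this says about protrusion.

Writing "pseudopods ignore tension" would claim a test that may never have happened. Stimulated HL-60 cells can absorb a halving of osmolarity with force and polarity intact, yet tighten and depolarize at a quarter strength, 70 mOsm. Support for that is slim and reports vary between labs, so I must find out what my amoebae tolerate.

I'll measure the buffer's osmolarity, C₀, and reach a series of targets C by adding V(C₀/C − 1) of water to volume V, with cAMP unchanged. After imaging, I'll compare each cell's tether force before dilution and about five minutes afterward.

My starting settings will be a concanavalin A tip, 100 pN contact for 5–10 seconds, and a 10 µm retraction held until rupture. I'll accept only single steps within 15 seconds. Apparent tension is F²/(8π²B), where F is the step and B is a bending rigidity I will have to assume.

The gentlest dilution that consistently raises F becomes my treatment. Only then can I interpret the pseudopods, ideally with a nonosmotic test alongside.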